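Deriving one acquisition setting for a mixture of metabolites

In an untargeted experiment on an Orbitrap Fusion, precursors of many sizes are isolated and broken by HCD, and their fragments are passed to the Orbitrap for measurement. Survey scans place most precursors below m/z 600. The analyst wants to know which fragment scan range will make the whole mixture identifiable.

Recorded intensity equals fragment abundance times detection efficiency. With first mass F, the Fusion's efficiency falls above roughly 5F, probably through transmission losses. Retaining a fragment at M therefore requires F of at least about M/5. Setting F = 50, which suits a Q Exactive, consequently degrades spectra of precursors above 250. Reaching 425 requires F near 85, so start there and acquire lighter fragments separately from 50. The factor is empirical, and laboratories' findings differ. Verify it by varying only F and comparing a heavy standard's absolute fragment intensities.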